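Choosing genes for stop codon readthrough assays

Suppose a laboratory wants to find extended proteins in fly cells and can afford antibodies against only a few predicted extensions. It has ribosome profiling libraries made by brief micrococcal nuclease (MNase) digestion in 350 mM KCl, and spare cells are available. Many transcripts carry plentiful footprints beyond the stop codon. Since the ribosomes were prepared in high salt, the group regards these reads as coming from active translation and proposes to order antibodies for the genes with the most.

Survival in high salt is no evidence of translation. Footprints in 3′UTRs are resistant to salt but vulnerable to nuclease, and a mild digest at 350 mM favors their recovery. They may come from post-termination ribosomes or from RNA held on ribosome surfaces.

Before ordering, prepare libraries at 100 mM KCl with heavier digestion, which should reduce this background. Laboratories disagree about the effect, so verify it by running an MNase series on portions of one lysate at each salt. Monitor gradients, read lengths and the 18S rRNA fraction. If reading frame is needed, use RNase I at low salt, checking ribosome integrity.

Next, take genes with at least 100 reads and plot 3′UTR reads divided by total gene reads against 3′UTR length divided by transcript length. A long 3′UTR collects many reads without any regulation.

Finally, inspect each candidate. Short fragments that taper gradually through downstream stops argue against readthrough. Favor genes whose footprints match coding footprints in length, persist under the revised conditions and end at the next in-frame stop.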